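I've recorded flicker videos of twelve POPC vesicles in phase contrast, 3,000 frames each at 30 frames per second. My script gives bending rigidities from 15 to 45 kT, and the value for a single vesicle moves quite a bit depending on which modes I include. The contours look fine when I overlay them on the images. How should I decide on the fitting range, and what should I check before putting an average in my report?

Fit each vesicle over the range where its apparent rigidity is independent of mode number. For a radius near 10 µm, start with modes 6 to 20. POPC usually gives about 20 to 30 kT, so I suspect your spread comes largely from the analysis.

Fit tension and rigidity together using an equatorial spectrum, such as that of Pécréaux and colleagues, then plot the rigidity implied by each mode at the fitted tension. The lowest modes are poorly sampled and dominated by tension. Variance should fall roughly as 1/n there, then as 1/n³ where bending dominates. A vesicle that never reaches that regime is too tense to use. Stop where the signal falls to about three times the noise floor, or the wavelength approaches four times your optical resolution.

Check exposure time next, because blurred contours can still overlay perfectly. At this radius, mode 20 relaxes in about 5 ms, so a 33 ms exposure averages away most of its motion. Apparent rigidity rising with mode number suggests blur, while a fall at high modes suggests detection noise. Include exposure averaging and a constant noise term in the model. If no plateau appears, record again at 1 ms or less, choosing visibly floppy vesicles. Letting the chamber evaporate slightly before sealing helps deflate them.

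Before averaging, recenter every frame, subtract the mean shape, and exclude vesicles with buds, tubes, adhesion or drifting focus. Values near double the rest may mean two bilayers, while a strong sucrose/glucose density difference can require a gravity correction. Running simulated contours of known rigidity through your script will catch normalization errors.

Finally, shift each fitting limit by two modes and compare the two halves of each video. Agreement within about 10 to 15% is reassuring. Apply the same rules to all twelve, and report the mean and standard deviation across vesicles, with the number excluded, mode ranges, exposure, temperature and solutions.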